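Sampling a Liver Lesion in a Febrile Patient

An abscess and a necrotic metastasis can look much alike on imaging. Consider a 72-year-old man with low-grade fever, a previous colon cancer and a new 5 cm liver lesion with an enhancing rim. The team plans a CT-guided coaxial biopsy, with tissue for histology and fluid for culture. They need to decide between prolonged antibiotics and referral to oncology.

Arrange for the pathologist to receive some of the fluid as well. Cores from such a lesion may contain only debris or reactive liver, while suction can collect malignant cells that the cutting needle passed by. If all the fluid is cultured, those cells go unseen. An aspirate is generally a poorer cancer test than a core, yet it adds diagnoses because their failures only partly overlap.

First, ask both laboratories how little material they can work with, since there is no established ratio.

Second, take two or three cores from the viable rim, fix them in 10% formalin, and order stains for organisms.

Third, remove the gun and confirm on the planning images that the tip remains in the lesion. Pure blood or necrotic material makes tumor hard to see. Connect a 10 mL syringe to the introducer and aspirate before pulling it out. In a stable patient, do this whether the cores were excellent or unobtainable.

Fourth, set aside sterile, unfixed fluid for aerobic and anaerobic culture. Include fungal and mycobacterial culture and tuberculosis PCR where plausible.

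Fifth, fix what remains in formalin for a paraffin cell block. This provides the second chance of finding cancer, and it allows immunostaining for a colonic origin if the cores are scant.

Finally, act on malignancy in either preparation. Tumors can become infected, so neither bacterial growth nor benign histology closes the case while imaging remains suspicious.

In the lung, this addition may prevent about half of missed cancers. Support is modest even there, and the gain and added risk in liver should not be assumed to match. Taking more cores is also defensible. Audit your practice by logging the specimens separately against surgery, rebiopsy, microbiology or about two years of observation. Score inadequate samples from cancers as misses, and express cancers detected only by block as a fraction of all those confirmed.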